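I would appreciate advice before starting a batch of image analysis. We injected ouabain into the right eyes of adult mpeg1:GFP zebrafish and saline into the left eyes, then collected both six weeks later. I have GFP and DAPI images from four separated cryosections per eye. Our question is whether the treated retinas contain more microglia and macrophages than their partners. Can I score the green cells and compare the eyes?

Yes, you can score the green cells. The time to distrust an mpeg1 count is roughly one to three days after a tissue-destroying lesion, when many leukocytes that look like macrophages show no reporter. Such samples need a count based on L-plastin staining. Your eyes were collected at six weeks, and mpeg1:GFP already overlaps completely with L-plastin by two weeks, so that concern does not call for restaining here.

Code the images so that you do not know the treatment. Outline the same retinal layers in each section, and count every intact DAPI nucleus belonging to a GFP-positive cell body. Skip isolated processes, because one branched cell can cross the section several times.

Measure the length along the base of the outer nuclear layer and calculate 100 × cells / length in µm. This keeps differences in the thickness of regenerated retina from distorting the comparison. Average the four sections for each eye, then analyse the right-minus-left differences with the fish as the replicate. Describe the result as microglia and macrophages combined, because GFP does not reveal where a cell came from.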